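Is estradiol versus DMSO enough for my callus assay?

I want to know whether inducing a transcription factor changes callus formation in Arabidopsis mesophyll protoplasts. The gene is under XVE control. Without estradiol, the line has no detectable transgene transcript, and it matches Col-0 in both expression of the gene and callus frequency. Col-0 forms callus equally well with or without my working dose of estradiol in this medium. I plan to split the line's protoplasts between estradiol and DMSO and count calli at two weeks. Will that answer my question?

The vehicle wells of an inducible line contain whatever that line does without inducer, so comparing against them measures only what induction adds. That causes trouble when the uninduced line already has the phenotype. XVE-YUC1 protoplasts, for instance, form callus more often than wild type with no estradiol, probably because leaky expression gives them a little extra auxin. Judged against its own vehicle wells, a helpful gene could then look inactive.

Your description rules that problem out. The uninduced line matches Col-0 in expression and phenotype, so there is no baseline gain to hide. Estradiol does not affect Col-0 at your dose, so you also have no effect of the chemical alone to separate out. Induced versus vehicle is a valid test, and you can run it in the ordinary way.

1. Make several independent protoplast preparations from the line. These are your biological replicates.
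2. Split each preparation between estradiol and vehicle wells, using the same cell density and the same batch of medium.
3. Add estradiol and vehicle at the same time, with the same final DMSO concentration, for example 0.1%. Spread both treatments across the plate so that neither gets all the edge wells.
4. Sample spare wells after treatment and confirm induction with transgene-specific primers.
5. At two weeks, count calli using a size threshold chosen in advance, and divide by the number of protoplasts plated.
6. Average the replicate wells, then subtract the vehicle frequency from the induced frequency for each preparation. Report the mean difference with its confidence interval.

A clear positive difference means that induction at this dose promotes callus in your line, and a clear negative one means that it reduces callus. Go ahead with estradiol versus DMSO as you planned.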